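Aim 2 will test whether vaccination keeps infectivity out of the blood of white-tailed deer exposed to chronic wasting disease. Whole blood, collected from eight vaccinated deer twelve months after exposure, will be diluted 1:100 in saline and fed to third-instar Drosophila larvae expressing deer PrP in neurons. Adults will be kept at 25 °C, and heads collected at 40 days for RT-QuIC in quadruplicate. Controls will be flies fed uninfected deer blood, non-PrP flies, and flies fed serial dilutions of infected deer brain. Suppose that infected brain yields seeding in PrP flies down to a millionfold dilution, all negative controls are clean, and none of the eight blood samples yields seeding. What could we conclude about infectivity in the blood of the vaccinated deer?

Your controls would establish a fair amount. The brain series would show that the flies respond to deer prions and that forty days is long enough for those doses. Clean negatives would argue against spontaneous seeding, and the non-PrP flies against leftover inoculum. Those mainly protect a positive result, however, and you are asking about a negative one.

I would not worry much about a species barrier, since the flies express deer PrP, or about fly heads inhibiting RT-QuIC, since the brain-fed heads worked. Quadruplicate wells help with readout noise, although they cannot recover infectivity that the larvae never swallowed.

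The millionfold figure sounds reassuring, but it was obtained with brain, which is exceptionally rich in prions. Your blood is already diluted a hundredfold. Even if both materials behaved identically, undiluted blood would need roughly a ten-thousandth of the infectivity of that brain to register. Blood from an infected deer could easily fall below that and still transmit disease when transfused in volume. Its infectivity is also partly associated with cells, so larvae may take it up differently from brain homogenate.

That leaves nothing in the design showing that blood from an infected, unvaccinated deer would score positive at twelve months. A completely ineffective vaccine could therefore give the same eight negatives as a perfect one. Spiking brain into normal blood would test for interference, but would not show that the assay detects infectivity naturally present there.

You could conclude only that these samples produced no detectable seeding in this assay at this time point, and not that vaccination eliminated or even reduced blood infectivity. I am confident of that limit, although the flies may well prove sensitive enough. I would add one control to the aim, namely blood from unvaccinated deer given the same exposure, confirmed infected, sampled at twelve months and processed identically. If those samples reliably score positive, your eight negatives would support a reduction to below the detection limit. If they do not, the assay cannot judge the vaccine.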